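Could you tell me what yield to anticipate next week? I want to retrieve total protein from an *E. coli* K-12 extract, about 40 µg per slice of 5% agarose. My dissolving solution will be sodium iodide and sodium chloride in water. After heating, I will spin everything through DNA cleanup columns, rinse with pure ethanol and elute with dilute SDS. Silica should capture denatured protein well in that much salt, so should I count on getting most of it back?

Your dissolving solution contains no reductant, so expect poor recovery even if hardly anything flows through. The protein probably sticks to the silica and resists elution, which means good capture is no promise of good yield. Make the mixture 5 M NaI and 1 M NaCl, and include 1% β-mercaptoethanol before heating; later addition cannot be assumed to match this. Keep your absolute ethanol rinse, and elute with 0.1% SDS in 20 mM Tris-HCl, pH 8.0. With that complete procedure, plan on roughly 70–85% for individual proteins, and less for small ones.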